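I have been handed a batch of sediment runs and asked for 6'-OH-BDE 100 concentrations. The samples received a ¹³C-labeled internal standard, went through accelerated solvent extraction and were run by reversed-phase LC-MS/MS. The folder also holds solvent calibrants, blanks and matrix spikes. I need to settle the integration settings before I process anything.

I can't simply copy the calibrant's window. Native and labeled compound both turn partly into an unidentified OH-pentaBDE that elutes slightly earlier, and this extraction enhances the change, so I would discard real signal. I'll find both peaks in each injection's labeled channel, since matrix shifts retention, and accept coeluting native peaks that show the confirmation transition. Throughout the batch, calibrants included, my ratio will be native (parent + product) area over labeled (parent + product) area. Equal response of the two peaks is unverified, so I'll check accuracy against the spikes.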